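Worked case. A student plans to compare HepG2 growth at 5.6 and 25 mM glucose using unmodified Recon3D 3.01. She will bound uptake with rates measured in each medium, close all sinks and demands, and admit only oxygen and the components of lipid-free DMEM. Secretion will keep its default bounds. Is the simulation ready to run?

The familiar objection, that limits calculated from concentrations exaggerate glucose dependence, does not apply because her rates are measured. More consequential is that every biomass ingredient must now be traceable to the medium. Where an ingredient is a bookkeeping species with no path from real metabolites, sealing the boundaries stops growth, however rich the feed.

Here those species are Rtotal, Rtotal2 and Rtotal3, the acyl groups of the phospholipids. Recon3D 3.01 cannot synthesise them and ordinarily draws them from a triglyceride sink. Both glucose levels will therefore return zero, and the comparison will be empty.

She must first connect real fatty acids to the generic ones. In the cytosol, she should add a reversible reaction combining one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, then make Rtotal-CoA interconvertible with Rtotal2-CoA and Rtotal3-CoA. All four donors must be producible, which excludes the linoleate isomer. Before comparing media, she should confirm phospholipid production and growth, and verify that no ATP or carbon appears without uptake.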